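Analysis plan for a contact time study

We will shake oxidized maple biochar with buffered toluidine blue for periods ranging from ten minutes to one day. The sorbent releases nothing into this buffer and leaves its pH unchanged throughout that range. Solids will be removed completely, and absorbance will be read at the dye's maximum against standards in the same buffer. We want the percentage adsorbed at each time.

Harshly acid-oxidized biochar can brown a solution and displace a dye's band, distorting readings at a fixed wavelength. The candidate causes of that displacement all require something to enter the liquid or the pH to move. This sorbent does neither, so the remaining dye follows its ordinary calibration.

We will therefore convert blank-corrected absorbance directly to the final concentration, cf. With ci as the initial concentration, we will report 100 × (ci − cf)/ci for every contact time, without further interference testing.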